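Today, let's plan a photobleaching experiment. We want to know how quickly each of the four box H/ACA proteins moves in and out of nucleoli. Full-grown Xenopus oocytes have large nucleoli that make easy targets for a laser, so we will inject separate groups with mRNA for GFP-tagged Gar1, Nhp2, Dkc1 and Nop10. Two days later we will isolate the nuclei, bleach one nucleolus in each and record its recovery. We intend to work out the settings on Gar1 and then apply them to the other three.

Before you bleach anything, ask whether there will be a nucleolar pool to measure. For Gar1 and Nhp2, there will. But expect tagged Dkc1 and Nop10 to enter the oocyte nucleus without detectably accumulating in nucleoli. We know this from experience at the bench, and the cause remains unsettled. Success with Gar1 therefore tells you nothing about whether its partners will work.

You could still bleach that spot and fit a curve, but you could not treat it as the exchange of a nucleolar pool. Nor could you conclude that these two proteins live elsewhere, since both are true residents.

So we change the plan. Keep oocytes for Gar1 and Nhp2. Move Dkc1 to embryos, where you can expect it to accumulate. A usual starting point is 100–500 pg of mRNA at the one- or two-cell stage, with imaging after gastrulation.

For Nop10, inject one mRNA batch into both oocytes and embryos with a fibrillarin marker, looking to embryos first. Collect its recovery curves only where you see the full-length fusion enriched in nucleoli.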